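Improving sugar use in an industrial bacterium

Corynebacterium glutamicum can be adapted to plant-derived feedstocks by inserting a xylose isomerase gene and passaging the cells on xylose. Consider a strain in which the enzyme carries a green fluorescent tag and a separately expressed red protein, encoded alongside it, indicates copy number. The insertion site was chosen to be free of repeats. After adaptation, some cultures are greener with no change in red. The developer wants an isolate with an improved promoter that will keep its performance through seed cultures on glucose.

The colors alone cannot identify that isolate. More red would support amplification, but steady red describes only the marker. Since only the isomerase improves growth, a duplication can be favored even when it ends in the short gap between the two genes.

A repeat-free site does not exclude this outcome. Bacterial duplications typically arise at 10^-6 to 10^-2 per cell per generation, compared with about 10^-10 for a given substitution. Even far rarer duplications, formed without repeats and with narrowly placed ends, can therefore compete when few substitutions help. The resulting arrays expand and contract readily, so an amplified isolate may lose its advantage on glucose.

Begin by streaking each culture and choosing one bright colony and one resembling the parent, with as little unselected growth as possible. Then make the decisive measurement, which is qPCR of the isomerase gene against a distant single-copy locus. For efficiencies close to 100%:

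ΔCt = Ct(isomerase) − Ct(reference)

Copy number = 2^−[ΔCt(isolate) − ΔCt(parent)]

Replicates of the parent show how much a single-copy result varies.

Next, sequence the promoter of each isolate. Measure green fluorescence in nonselective medium, where growth differences interfere less, subtract background, and divide the fold increase by copy number. In an amplified isolate, a value near one means that dosage explains the gain, while a distinctly higher value suggests a mutation as well. An isolate with one copy and the parental promoter stays unclassified until more distant upstream changes and trans-acting mutations have been investigated.

Finally, sequence junctions to define any amplified segment, and rebuild promising promoter mutations in the parent. A rebuilt single-copy strain that retains the gain is what the developer needs.

How often the marker is left out is poorly known beyond limited work in E. coli. Apply these measurements to independent cultures to learn the frequency in a new host.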